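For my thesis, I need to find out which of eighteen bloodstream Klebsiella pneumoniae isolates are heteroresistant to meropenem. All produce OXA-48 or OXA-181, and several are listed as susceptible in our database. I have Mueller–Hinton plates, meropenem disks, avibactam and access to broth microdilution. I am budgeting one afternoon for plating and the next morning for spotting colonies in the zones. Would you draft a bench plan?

Budget an additional day. Isolates like yours can have a spotless, susceptible-sized zone at 20 hours and colonies within it at 40, so your schedule would record them as negative.

1. Prepare standard lawns on Mueller–Hinton agar, including a susceptible control strain. Apply 10 µg meropenem disks and incubate at 37 °C.
2. As a further control, you can add a disk holding 10 µg meropenem and 5 µg avibactam. The delayed growth requires avibactam-sensitive beta-lactamase activity, though an isolate with another carbapenemase can grow in this zone too.
3. Assign susceptibility categories from diameters taken at the standard time, because the breakpoints assume it. Don't delay any routine reporting.
4. Photograph everything at 20 hours. Isolates without a zone are resistant, and pure cultures with obvious in-zone colonies are screen-positive. Neither needs more incubation. All clear zones are undetermined.
5. Put those same clear plates back, together with the controls, and read them when they reach 40 hours in total. This is the step you must not drop.
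6. Repeat the run if the susceptible strain has grown inside its zone. Otherwise, record colonies as presumptive positives, noting when they appeared. Zones that remain empty are screen-negative, which excludes neither heteroresistance nor carbapenemase production. Whether 40 hours always suffices is unknown.
7. Pick in-zone colonies, confirm that they are K. pneumoniae, and promptly run their meropenem MICs alongside the parent's.

Your thesis needs that last step because late colonies have two possible origins. They may belong to a rare resistant subpopulation, or they may be ordinary survivors that resumed growing after the enzyme cleared nearby meropenem. Empty control zones count against spontaneous drug decay as the sole explanation, but leave destruction by the isolate open.

Where colony MICs are clearly higher, report support for heteroresistance. Where they are unchanged, suspect drug depletion or unstable resistance, and write only "late growth" until you have done population analysis profiling.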